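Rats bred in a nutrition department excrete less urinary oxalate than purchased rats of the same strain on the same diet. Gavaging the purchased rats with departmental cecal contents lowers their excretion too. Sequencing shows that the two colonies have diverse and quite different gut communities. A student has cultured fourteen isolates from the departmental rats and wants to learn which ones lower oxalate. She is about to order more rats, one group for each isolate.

**Why might purchased rats mislead her?** Whole contents bring their own partners. A lone isolate may need organisms that purchased and germ-free rats both lack, giving a false negative.

**Which recipients should she use?** She should use departmental rats after an antibiotic has durably abolished their low excretion while sparing part of the community. She then stops the drug and gavages each isolate separately.

**How should she score the isolates?** She gives saline to untreated and antibiotic-only departmental controls, then calculates the fraction restored as (isolate − antibiotic-only) / (untreated − antibiotic-only).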